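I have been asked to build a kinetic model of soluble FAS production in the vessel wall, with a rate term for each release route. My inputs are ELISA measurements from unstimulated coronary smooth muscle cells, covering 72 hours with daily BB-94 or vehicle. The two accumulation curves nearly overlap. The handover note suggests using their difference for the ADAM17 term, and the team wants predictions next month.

That subtraction could erase a major route. Days of basal shedding can persist under fresh BB-94 while still depending on ADAM17. The evidence is limited, so I need our own measurement. I will request two independent stable ADAM17 knockdowns, verified before and after collection, and calculate 1 − (knockdown ÷ non-targeting control) from soluble FAS per cell. If they agree, that estimates my ADAM17-dependent share, including any indirect effects. Suppression by overexpressed TIMP-3, with TIMP-1 and TIMP-2 ineffective and cells viable, would support it. Until then, I will leave the term undetermined.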